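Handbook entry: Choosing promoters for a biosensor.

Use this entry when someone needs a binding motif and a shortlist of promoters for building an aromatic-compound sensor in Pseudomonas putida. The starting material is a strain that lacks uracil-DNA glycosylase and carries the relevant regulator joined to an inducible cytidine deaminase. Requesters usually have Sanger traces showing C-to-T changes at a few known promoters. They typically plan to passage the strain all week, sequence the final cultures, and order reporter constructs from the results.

Settle the harvest time first, because the motif and shortlist can only draw on sites still detectable in the pellet. Although edits are inherited, their frequency can peak at about 24 hours and then drop across promoters, even with fresh inducer and mild dilution. The probable but unproven reason is that edited cells are outgrown. Friday's culture may therefore reveal fewer sites than Tuesday's.

1. **Start three independent cultures.** Induce at an OD600 near 1.0 and dilute fivefold into fresh inducer every 12 hours. This gives enough replication to fix edits while limiting competition.
2. **Freeze pellets at 0, 12, 24, 36, 48 and 72 hours.** A maximum can only be recognised with samples on both sides of it.
3. **Sanger-sequence several strong and weak known targets.** Plot the most edited base of each against time. A shared decline need not mean a broken construct, since harmless edits also dwindle when their carriers have costly ones elsewhere.
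4. **Send the peak pellets for genome sequencing at about 100-fold coverage.** Weak sites have their best chance of being called there. If no pilot is possible, use 24 hours, bearing in mind that the optimum may differ for your system.
5. **Keep variants common to all three cultures.** Remove those in parent, empty-vector and deaminase-only controls, and distrust sites that recur with unrelated regulators, because background obscures the motif.
6. **Search for the motif within 100 bases on each side of promoter edits.** The enzyme acts near the bound site and not necessarily inside it.
7. **Confirm binding before ordering constructs.** As many as half of the candidates may fail. Do not rank them by editing frequency, which does not measure affinity, or reject a known target merely because it lacks edits.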